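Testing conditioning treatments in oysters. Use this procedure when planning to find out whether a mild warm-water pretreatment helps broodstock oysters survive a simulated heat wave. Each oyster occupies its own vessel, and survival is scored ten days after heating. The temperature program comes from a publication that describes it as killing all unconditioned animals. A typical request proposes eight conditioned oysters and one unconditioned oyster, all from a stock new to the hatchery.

1. Allocate a full unconditioned group unless many recent controls have consistently died in the same setup. New stock has no such record. If half can withstand the heat anyway, useless conditioning seems to save four of eight, and a solitary control dies every other time.

2. Look up how many unconditioned oysters faced comparable conditions in the publication. For n deaths out of n, calculate 1 − 0.05^(1/n), the one-sided 95% ceiling on survival. Even five deaths permit about 45%.

3. Set group sizes by simulation. For each plausible control survival rate and the benefit you need to detect, draw many pairs of binomial counts and apply Fisher's exact test. Increase the sizes until the fraction reaching significance meets your required power. Surviving controls narrow the gap and raise the numbers needed.

4. Randomize the oysters and heat both groups together, with one definition of death and one scoring day. This makes the baseline apply to the conditioned animals.

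5. Check the temperature logs of surviving controls. One fully exposed survivor disproves uniform lethality here, whereas a handful of deaths cannot prove it.

6. Express protection as the difference in survival, with its confidence interval, so that natural survivors are not counted as successes.

Is this sure to work? You can rely on the arithmetic, and on concurrent controls measuring your own baseline. The unexpected survival that prompts the precaution is known from African green monkeys with Malaysia-strain Nipah infection, and it may or may not occur in oysters. The enlarged design is the first one to try on statistical grounds, and its power depends on the rates you assumed. Run it, compare actual control survival with those assumptions, and size the next batch from what you find.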